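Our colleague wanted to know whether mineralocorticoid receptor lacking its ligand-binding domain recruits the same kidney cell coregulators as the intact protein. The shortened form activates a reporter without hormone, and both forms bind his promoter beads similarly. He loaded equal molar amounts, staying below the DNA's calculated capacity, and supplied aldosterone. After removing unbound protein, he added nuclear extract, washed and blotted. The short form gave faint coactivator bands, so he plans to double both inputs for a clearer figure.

A truncated, constitutively active receptor has been judged at just one input, and nothing shows which side of its optimum that input lies on. Coactivator recovery can pass through a maximum as receptor increases. His short form might recruit well at a fraction of the present dose, in which case doubling it could weaken the bands further.

His precautions do not settle the matter. Proteins with similar DNA binding can need several-fold different inputs, and overloading can occur below nominal capacity. Pre-bound receptor can also leave the beads in extract, where it might sequester coactivators, although crowding or aggregation could contribute. None of these causes is established, and evidence for the decline is too limited to predict his receptor's behavior.

He should first fix the DNA, extract, volume, incubation and washes, keeping aldosterone present. Next he should choose a benchmark coactivator established for both forms, preferably one outside his comparison. Each form then goes through the entire pulldown in a twofold dilution series from 4 µg to about 0.06 µg, with a receptor-free control. The blots should cover the benchmark, a second known coactivator, retained receptor detected through a shared epitope, and a loading control that binds the DNA beads independently.

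For each form, he should adopt the lowest dose that gives nearly full benchmark recovery above the control, however unequal the two doses prove. A best signal at either limit calls for a longer series. The second coactivator should also come down well at that dose.

He can then compare the forms on a single gel using three independent pulldowns, reporting absolute recovery alongside (coregulator signal − control signal) / receptor retained after the last wash. This ratio is not an affinity and may shift with dose, so differences need checking at adjacent inputs and by chromatin immunoprecipitation. Any occupancy-matched comparison belongs where neither form is beyond its peak, and a new construct, promoter or extract needs a fresh titration.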